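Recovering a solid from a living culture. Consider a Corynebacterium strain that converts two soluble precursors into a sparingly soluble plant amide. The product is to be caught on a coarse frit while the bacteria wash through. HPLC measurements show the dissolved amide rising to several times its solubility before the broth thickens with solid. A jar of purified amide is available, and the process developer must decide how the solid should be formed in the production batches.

Begin by letting the product supersaturate and nucleate unaided, then filter the broth fresh. Although seeding is customary in crystallization, a smaller concentration spike does not guarantee a filterable solid. With feruloyltyramine in E. coli, pure or crude seeds can cause clogging without improving titer or preventing the temporary dip in respiration. That evidence is thin, and some related amides clog even unseeded, so test each new system. Consider seeds only if the unseeded process fails, and judge them by filtration time and recovery against an unseeded control.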